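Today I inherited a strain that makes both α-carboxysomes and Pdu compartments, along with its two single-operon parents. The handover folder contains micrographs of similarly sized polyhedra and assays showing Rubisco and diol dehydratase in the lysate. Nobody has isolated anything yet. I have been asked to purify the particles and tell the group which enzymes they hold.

My first instinct is to do one preparation, but similar size does not guarantee shared recovery. Either standard procedure can miss the other compartment, making a packaged enzyme look unpackaged. With the cause unknown, I cannot trust a hybrid. I will split the culture before lysis, run both unchanged, and assay both enzymes in each.

For carboxysomes, I need TEMB, which is 10 mM Tris-HCl pH 8.0, 1 mM EDTA, 10 mM MgCl₂ and 20 mM NaHCO₃. After washing cells in it, I will resuspend them in TEMB with 10% CelLytic B and protease inhibitors, then sonicate for twelve cycles of 30 seconds on and 30 off. I will clarify (12,000 × g, 10 minutes), pellet (47,000 × g, initially 30 minutes), resuspend in TEMB and run 10–50% sucrose (105,000 × g, 30 minutes). Immunoblots should locate particles near 40%.

The Pdu share gets two washes in 50 mM Tris-HCl pH 8.0, 500 mM KCl, 12.5 mM MgCl₂ and 1.5% 1,2-propanediol. Lysis uses two parts of that buffer to three of B-PER II. Each 400 mL of culture needs 25 mL, containing 25 mg lysozyme, 2 mg DNase I, 5 mM mercaptoethanol and protease inhibitors. After 50 minutes of gentle shaking at room temperature, I will clarify as above, pellet (20,000 × g, 20 minutes) and wash with buffer-detergent mixture. The pellet goes into 0.2 mL of 50 mM Tris-HCl pH 8.0, 50 mM KCl, 5 mM MgCl₂ and 1% propanediol, followed by three one-minute clearing spins at 12,000 × g.

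Both products also need electron microscopy and blots for both shell families, which will probably be mixed. Activities may fall below the parents', perhaps by half for dehydratase per milligram. I will keep the lysate and every fraction to trace absences.

The evidence covers just one host, so both parents go through both procedures to check selectivity and carry-over. Finally, I need two-colour imaging of intact cells, since purification cannot rule out particles holding both cargoes.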